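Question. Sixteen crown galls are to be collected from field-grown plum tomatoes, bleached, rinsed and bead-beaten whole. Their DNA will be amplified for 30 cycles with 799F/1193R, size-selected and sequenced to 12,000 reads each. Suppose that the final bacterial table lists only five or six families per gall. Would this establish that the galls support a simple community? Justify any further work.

Model answer. The table describes a small minority within each sample, and omits whatever else was measured. Wherever a dominant material responds to the same assay as the target, it consumes observations that are later discarded. The few that remain show mainly the commonest types.

In galls, that material is tomato organelle DNA. Discriminating V5–V7 primers and size selection can leave more than nine reads in ten as host, although they can leave almost none in poplar or olive. Six families might therefore reflect a hundred or so bacterial reads, and a diverse community would be misreported as simple.

Laboratories' results disagree, so these galls need their own sequenced pilot, with reads classified before organelles are filtered out. If host reads are high, the first PCR should include blocking oligos with 3′ C3 spacers, matched to the cultivar's rRNA genes for each organelle detected. Targeting both chloroplasts and mitochondria can lift the bacterial share some twentyfold and reveal more families, though most reads will probably still be host. Verify this on about three paired extracts, and claim simplicity only if the list stays short once rarefaction curves flatten, at roughly 10,000 bacterial reads.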